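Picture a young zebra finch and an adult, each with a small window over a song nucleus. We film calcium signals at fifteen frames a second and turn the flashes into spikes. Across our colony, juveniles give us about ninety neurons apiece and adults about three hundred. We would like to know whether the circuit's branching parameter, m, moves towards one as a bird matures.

You would normally regress total activity on itself k frames earlier and fit the slopes with b·m^k. But watching the same few neurons through slow frames drags that estimate down. Our juveniles could look less critical with identical circuits!

So refit random subsets, watch m climb with neuron number, and compare birds at one shared number where it levels off, averaging many draws. Why not trim everyone to ninety? Below roughly a hundred the error can be severe, and it depends on m itself. That boundary is tentative, so check your curves. We may need more juvenile neurons.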